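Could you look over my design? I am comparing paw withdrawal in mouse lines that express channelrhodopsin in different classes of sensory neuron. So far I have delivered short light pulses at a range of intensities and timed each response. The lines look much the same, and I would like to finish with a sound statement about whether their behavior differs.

Vary the light's time course too. Pulses synchronize afferents and can mask differences that gradual stimulation reveals. Counterbalance your pulses with at least seven 15 s linear ramps per mouse, ending each at withdrawal. Use one slope throughout, chosen so the fastest line responds in about 1–2 s. Compare lines on each mouse's median ramp latency and its coefficient of variation (SD/mean), because consistency may differ as much as speed. Retain nonresponses as censored. Evidence is limited, so plot cumulative latencies for both waveforms to see whether your lines separate.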